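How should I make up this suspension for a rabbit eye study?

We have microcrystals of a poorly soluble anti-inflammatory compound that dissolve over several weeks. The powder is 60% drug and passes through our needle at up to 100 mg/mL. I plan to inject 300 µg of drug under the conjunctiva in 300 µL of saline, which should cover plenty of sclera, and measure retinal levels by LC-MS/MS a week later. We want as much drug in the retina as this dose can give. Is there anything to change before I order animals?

Change the volume. The same dose of slowly dissolving particles can put several times more drug into the retina when given as a small, concentrated deposit. A broad bleb does cover more sclera, but it may also expose the particles to more conjunctival blood vessels and lymphatics, which carry drug away.

1. Calculate the minimum volume as dose ÷ (drug fraction × maximum injectable solids concentration). Yours is 300 µg ÷ (0.60 × 100 µg/µL) = 5 µL. Use that, or the nearest larger volume you can deliver reproducibly. Assay some shots from the needle, because settling and dead space can spoil such a small dose.

2. Inject posteriorly, since you want the retina. Anterior placement suits the cornea. Write down any reflux.

3. Keep 300 µL as a comparison arm, with identical masses of drug and excipients and only the saline increased.

4. For this 60-fold volume gap, provisionally expect a 3- to 20-fold advantage. Animals per group are about 1 + 16(s/ln R)² for 80% power at two-sided 5% significance, where s is your pilot standard deviation of natural-log concentrations and R is the fold difference. If s is 0.9, detecting R = 3 takes 12.

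5. Make the assay sensitive enough for the 300 µL arm, and include active metabolites. If the compound binds melanin, use pigmented rabbits and separate the retina from the choroid and pigment epithelium, where levels can be ten times higher. Expect lower levels if you later move to larger eyes.

6. Add an early and a late harvest, and assay the injection site. Drug missing from the outset suggests reflux or underdosing, whereas a steeper decline suggests faster clearance.

The comparison is worth running because the evidence is thin, the mechanism is untested and no optimal volume is known. Don't assume this advice covers solutions, early peaks, polymer-controlled release or other routes.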